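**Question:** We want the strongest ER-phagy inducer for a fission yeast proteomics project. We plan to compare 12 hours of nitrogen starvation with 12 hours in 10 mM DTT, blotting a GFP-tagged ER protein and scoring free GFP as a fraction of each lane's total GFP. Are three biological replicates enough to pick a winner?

**Best answer:** Uneven loading is the usual worry, but your within-lane fraction handles that. What concerns me is that the stressed cells must make the signal themselves. A stress that hinders signal production looks like a weaker response in every replicate. Similarly, a green reporter fades in some glucose-starved yeast, probably quenched by acid, with no change in promoter activity.

Your signal needs vacuolar proteases to release GFP. DTT blocks them in budding yeast and may do so in yours, so delivered ER could count as undelivered.

The blot may therefore underrate DTT enough to pick the wrong winner. Spend your replicates on a readout that needs no proteolysis. Treat fusion-defective *fsc1Δ* cells both ways, include an untreated culture, and use electron microscopy to count autophagosomes enclosing a membrane ring in more than 50 cells per condition. Rank by these double rings per cell.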